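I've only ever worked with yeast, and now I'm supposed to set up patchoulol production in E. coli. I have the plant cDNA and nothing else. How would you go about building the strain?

I'd use BL21(DE3) with two plasmids, one supplying FPP and the other expressing patchoulol synthase. E. coli makes little FPP and, unlike yeast, has no mevalonate pathway, so you'll need to import one.

- Get pBbA5c-MevT-MBIS from Addgene. It carries the pathway through to FPP on a chloramphenicol-resistant p15A backbone, under the moderate lacUV5 promoter.
- Clone your coding sequence into pET-28a using DH5α, and sequence it. The vector's strong T7 promoter, which needs a DE3 host, helps the synthase keep up with the FPP supply. There's normally no transit peptide to remove. Order a codon-optimised version too, since plant genes often express poorly.
- Co-transform BL21(DE3), selecting with 25 mg/L chloramphenicol and 50 mg/L kanamycin. Avoid Rosetta and pLysS strains, whose plasmids clash with yours.
- Grow three colonies in 25 mL TB with 1% glycerol in 250 mL flasks at 37°C. At OD600 0.6 to 0.8, cool to 20 to 25°C and add 0.1 mM IPTG and 10% dodecane.
- After 48 to 72 hours, dilute the overlay in ethyl acetate for GC-MS, alongside a patchoulol standard and an empty-vector control. Expect several sesquiterpene side products, which are normal for this enzyme.

Milligrams to tens of milligrams per litre would be a reasonable start. If you get less, check synthase solubility on a gel and try 18°C or an MBP fusion. If growth is poor, lower the IPTG before trying a gentler pTrc vector, which can make too little synthase. That varies by enzyme, so compare titres in the same host. Use fresh transformants, because these strains readily lose productivity on subculturing.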